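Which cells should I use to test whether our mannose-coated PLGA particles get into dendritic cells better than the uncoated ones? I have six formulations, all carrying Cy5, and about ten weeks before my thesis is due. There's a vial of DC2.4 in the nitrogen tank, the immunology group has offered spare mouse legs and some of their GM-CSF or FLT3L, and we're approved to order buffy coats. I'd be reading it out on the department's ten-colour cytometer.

Use human monocyte-derived DCs from the buffy coats. They express plenty of mannose receptor (CD206) and DC-SIGN (CD209), take under a week to grow, and one donor will cover all six formulations.

Isolate monocytes with CD14 beads and culture at 1 million per mL in RPMI with 10% FCS, 50 ng/mL GM-CSF and 25 ng/mL IL-4. Feed on day 3 and use them immature on day 5 or 6. Order human cytokines now, because mouse GM-CSF won't work on them. Allow two weeks for supplies and a pilot, then three for four to six donors, leaving five for writing.

Start with 100,000 cells per well and 10, 30 and 100 µg/mL particles for one and four hours. Stain for viability, CD11c, HLA-DR, CD14 and CD209, leaving the APC channel for Cy5, and check CD206 in particle-free wells. Compare median Cy5 within each donor, since percent positive soon saturates. Include these controls:

- Preincubate with 1 to 2 mg/mL mannan for 30 minutes, which should remove the coating's advantage if it is receptor-mediated.
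- Run a 4°C plate to estimate surface binding.
- Test particle-free supernatant to detect leaked dye.
- Measure fluorescence per milligram of each formulation and normalise, so brighter particles don't look better targeted.

Keep EDTA out of the uptake step, as both receptors need calcium.

The mouse options suit different circumstances:

- GM-CSF marrow cultures are the best fallback if blood is delayed or mouse studies come next. Use 20 ng/mL for seven days, and analyse DCs separately from the CD115+ MHCII-intermediate macrophages, which can dominate uptake.
- FLT3L cultures better resemble conventional DCs, but their lower CD206 could hide a working coating. If you use them, gate out the CD115+ CX3CR1+ precursors, which share the cDC2 gate and capture particles much more avidly than cDC2s do.
- DC2.4 is handy for settling doses and cytometer settings while you wait, though I wouldn't trust a negative result without confirming CD206 expression.

Freeze spare monocytes from every donor so that a repeat never depends on another delivery.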